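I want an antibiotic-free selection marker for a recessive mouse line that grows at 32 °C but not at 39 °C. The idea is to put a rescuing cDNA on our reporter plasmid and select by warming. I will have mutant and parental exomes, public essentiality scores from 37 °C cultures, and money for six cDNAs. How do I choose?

Best answer: You must discard most options without trying them, and a cutoff based on what usually works can exclude unusual things that work perfectly well. Root DNA rejected for poor absorbance ratios, for example, can amplify nicely.

Here the tempting cutoff is "missense in an essential gene". Should your line fall outside that description, you would throw away your marker.

Cells can be temperature-sensitive because they wholly lack a gene needed only at high temperature, and restoring it would serve your selection too. Keep stops, frameshifts and canonical splice changes among the new homozygous or hemizygous variants, and don't subtract points for dispensability at 37 °C. Stain DNA, tubulin and actin after a day at each temperature, buy the six cDNAs best matching the defect, and test them at a full 39 °C.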